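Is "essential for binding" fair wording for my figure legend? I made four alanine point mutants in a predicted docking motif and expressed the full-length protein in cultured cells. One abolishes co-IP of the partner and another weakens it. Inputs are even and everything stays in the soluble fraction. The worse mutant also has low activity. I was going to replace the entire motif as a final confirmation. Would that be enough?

Best answer: First find out whether your protein has a known inhibitory phosphorylation site, and check its number in your isoform. A point mutation can increase phosphorylation there from far away, shutting down binding and activity while inputs look perfect. Replacing the whole motif could do the same.

If there is such a site, spend your cloning effort on ten constructs: wild type and your four mutants, each with and without alanine at the inhibitory position. Precipitate them side by side and measure partner and site-specific phosphorylation per unit of bait. The inhibitory-site mutant serves as the antibody's negative control. It is also the reference for the doubles, since it may bind better than wild type, which remains the reference for the singles.

Drop "essential" if the double binds normally. Together with extra phosphorylation in the single, that suggests an indirect regulatory effect, though other motif residues could still matter. Keep the word only if binding is lost either way and folding is sound. How often this happens is not established, so let your own panel decide.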